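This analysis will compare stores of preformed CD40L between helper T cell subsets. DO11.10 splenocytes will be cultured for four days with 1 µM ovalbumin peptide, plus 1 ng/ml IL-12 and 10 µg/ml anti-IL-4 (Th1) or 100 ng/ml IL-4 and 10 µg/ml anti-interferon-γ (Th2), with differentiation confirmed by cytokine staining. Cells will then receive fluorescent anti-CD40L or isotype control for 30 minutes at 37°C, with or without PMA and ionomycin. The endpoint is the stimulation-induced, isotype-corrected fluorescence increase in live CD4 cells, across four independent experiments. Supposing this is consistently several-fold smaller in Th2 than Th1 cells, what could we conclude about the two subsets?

The obvious reading would be that Th2 cells hold less mobilisable preformed CD40L than Th1 cells. Thirty minutes leaves little time for new synthesis, PMA and ionomycin bypass differences at the antigen receptor, and four consistent experiments would make chance an unlikely explanation.

The difficulty is that subset identity and cytokine exposure are completely confounded. The Th2 cells will spend four days in 100 ng/ml IL-4, a saturating dose, plus whatever they secrete, while IL-4 is neutralised in the Th1 cultures. If IL-4 itself lowers CD40L production or storage, four days is ample time to change the pool, and the effect would fall entirely on the group giving the smaller signal. IL-12 could likewise raise the Th1 value. A several-fold difference is well within what sustained cytokine signalling can do to a protein. Isotype correction and replication would not remove this effect, and cytokine staining would confirm differentiation without showing why CD40L differs.

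We will therefore split established Th2 cultures, wash them, and continue them for a few days with either IL-4 or neutralising anti-IL-4, checking that viability and Th2 identity are retained. We will also expose established Th1 cells to IL-4 without the blocking antibody. Recovery in Th2 cells after neutralisation, or loss in Th1 cells given IL-4, would point to regulation by the cytokine. A persistent gap would favour a stable difference, which we would then test in Th1 and Th2 cells generated in vivo. Intracellular staining of unstimulated cells will distinguish smaller stores from poorer release.

From the planned comparison alone, we could conclude that cells grown under these Th2 conditions mobilise less CD40L than cells grown under these Th1 conditions. We could not conclude that a small store is an inherent property of Th2 cells.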